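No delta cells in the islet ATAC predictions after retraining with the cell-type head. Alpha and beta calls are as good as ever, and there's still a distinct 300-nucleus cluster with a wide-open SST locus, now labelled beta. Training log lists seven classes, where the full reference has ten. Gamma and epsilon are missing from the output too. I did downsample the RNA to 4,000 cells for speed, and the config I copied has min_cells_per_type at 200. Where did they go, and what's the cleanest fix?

They were almost certainly removed by min_cells_per_type after you downsampled. At 4,000 cells, a type needs to make up 5% of the reference to reach 200, and delta, gamma and epsilon commonly fall below that. That matches your three missing classes. The head can only predict types it trained on, so your SST cluster gets the nearest available label, beta. Count the labels in the downsampled reference to confirm that exactly those three are under 200.

The cleanest fix is to retrain on the full reference with the threshold lowered to about 20, or below your rarest type's count. Epsilon may not reach 200 even in the full data. If speed matters, downsample within each type, capping at about 500 cells and keeping every cell of the rarer ones. Start a fresh run, since the old checkpoint has seven outputs, and regenerate any cached preprocessing.

Check that the log lists ten classes and that the 300 nuclei come back as delta, with HHEX accessibility as supporting evidence. If they still lean beta, use class weights or balanced batches, and failing that, label the cluster by hand. Look at PPY and GHRL too, because any gamma and epsilon nuclei are currently hiding under other labels. Epsilon is rare enough that finding none in the ATAC could be correct.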